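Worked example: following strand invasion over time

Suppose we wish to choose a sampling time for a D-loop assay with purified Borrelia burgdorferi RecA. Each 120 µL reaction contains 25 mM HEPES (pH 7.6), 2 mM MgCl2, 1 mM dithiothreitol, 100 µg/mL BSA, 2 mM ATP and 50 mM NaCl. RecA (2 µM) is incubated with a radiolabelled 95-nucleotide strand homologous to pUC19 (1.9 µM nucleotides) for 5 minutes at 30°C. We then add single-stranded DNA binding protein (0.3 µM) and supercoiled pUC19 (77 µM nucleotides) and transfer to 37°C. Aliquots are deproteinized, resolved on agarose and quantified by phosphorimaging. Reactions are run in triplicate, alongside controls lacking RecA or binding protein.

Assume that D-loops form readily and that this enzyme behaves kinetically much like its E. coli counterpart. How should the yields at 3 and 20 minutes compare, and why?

The mixture has no ATP-regenerating system, so could the cofactor run out? Hydrolysis depends mainly on RecA bound to single-stranded DNA. At three nucleotides per monomer, that is about 0.6 µM enzyme. At roughly 30 turnovers per minute, 25 minutes including preincubation consumes at most about 0.5 mM ATP, leaving three quarters. Exhaustion therefore will not dictate the time course.

The yield should be higher at 3 minutes than at 20. Supercoiling favours rapid invasion, but RecA then continues hydrolysing ATP and turning over on the joint molecule, and the short invading strand is released. This is the D-loop cycle: an early peak followed by decline. We therefore sample at about 3 minutes.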